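To learn how quickly the network in a protein condensate rearranges, researchers deform it at different frequencies and find where its elastic and viscous responses cross. That shortcut builds in a single mode of relaxation. With a substantial faster mode present, it returns a plausible time that is much too short. Any analysis that takes a structure for granted can pass the error on to its answer in this way.

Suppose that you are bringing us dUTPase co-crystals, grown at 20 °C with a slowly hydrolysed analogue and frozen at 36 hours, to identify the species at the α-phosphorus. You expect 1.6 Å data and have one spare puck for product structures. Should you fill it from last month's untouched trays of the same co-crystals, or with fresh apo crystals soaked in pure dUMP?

Whichever you choose becomes a built-in assumption of your mixture model, like the single mode. The inferred chemistry, like the relaxation time, inherits any mistake. Attack inverts the phosphorus, and in the one dUTPase for which this is known, product made in place keeps its new oxygen on the attack axis, even with no ordered magnesium or leaving group. Soaked dUMP turns about 40° and vacates that site. Using it leaves a peak that invites a false pentacovalent intermediate.

We recommend the old trays, because the reference should be product formed in the same co-crystals. A better fit alone won't establish the pose, so show independently that they have finished reacting. Keep analogue out of the harvesting solution, and check that omit maps show a well-defined monophosphate without β- or γ-phosphates. Start from a ligand-free model and confirm the pose in several crystals. Then refine your 36-hour data with substrate at q and this product at 1 − q, estimating q from the leaving-group density.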